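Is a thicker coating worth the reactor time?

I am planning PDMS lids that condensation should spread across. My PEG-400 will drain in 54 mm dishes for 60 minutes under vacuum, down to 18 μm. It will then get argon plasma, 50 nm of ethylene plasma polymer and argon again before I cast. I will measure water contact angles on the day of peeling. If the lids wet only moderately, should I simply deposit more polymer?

Yes, go up to about 200 nm. Moderate wetting is what a 50 nm ethylene film gives, even when everything underneath it is right.

The time to hold off on plasma changes is when someone has just poured off their PEG and left upwards of 50 μm or so. The skin on such a layer doesn't close, and the casting behaves like untreated PDMS, with angles around 115°. Your 60 minutes under vacuum and 18 μm depth rule that out, so there is no reason to drain longer. Ageing won't explain it either, because wetting weakens over months and you will be measuring fresh lids.

For the thicker film, start with 10 minutes of 50 W argon. Feed ethylene at 16 sccm and 30 W, holding 0.2 mbar for the first minute and 0.1 mbar for the next nine. Then give it another 15 minutes of argon, and check that the skin looks matte and unbroken. That should bring you to roughly 20° or lower. Leave your PEG preparation alone and spend the reactor time on the thicker film.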